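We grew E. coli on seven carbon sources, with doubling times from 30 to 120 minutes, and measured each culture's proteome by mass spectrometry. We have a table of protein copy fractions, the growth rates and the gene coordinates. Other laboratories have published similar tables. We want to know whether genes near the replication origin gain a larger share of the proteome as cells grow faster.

Model each measurement as ln(fraction) = laboratory offset + kμ + error, where μ is growth rate. Errors and medium-specific regulation can flip one study's slope k, even reversing the positional trend. So gather every wild-type, steady-state dataset spanning at least twofold growth rates, and fit each separately, letting intercepts absorb the offsets.

A weighted mean of independent slopes has variance Σw²SE². Minimizing this with Σw = 1 gives each gene's consensus, Σ(k/SE²)/Σ(1/SE²).

Leftover noise shrinks correlations, so rebuild the consensus from random condition subsets of increasing size. If its correlation with position is still strengthening at full size, you are probably underestimating it.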